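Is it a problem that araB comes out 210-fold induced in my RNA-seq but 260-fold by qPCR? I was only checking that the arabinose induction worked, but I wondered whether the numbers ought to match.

That isn't a problem, and your induction clearly worked. The two estimates differ by only about 1.24-fold, equivalent to roughly 0.3 of a qPCR cycle, which is very good agreement.

You wouldn't expect an exact match, because the methods normalize differently and uninduced araB is so low that small changes in that baseline move the ratio a lot. You can report it as more than 200-fold induction by both methods and carry on.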